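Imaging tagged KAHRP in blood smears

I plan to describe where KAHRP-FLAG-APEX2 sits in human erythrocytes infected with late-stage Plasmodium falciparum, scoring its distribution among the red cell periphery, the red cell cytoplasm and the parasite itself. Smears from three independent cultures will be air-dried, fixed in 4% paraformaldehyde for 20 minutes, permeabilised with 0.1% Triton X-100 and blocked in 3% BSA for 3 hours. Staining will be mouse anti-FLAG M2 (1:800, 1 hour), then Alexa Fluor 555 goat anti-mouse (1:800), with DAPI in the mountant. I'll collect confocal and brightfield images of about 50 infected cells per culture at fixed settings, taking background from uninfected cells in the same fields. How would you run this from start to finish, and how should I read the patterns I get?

Your staining sequence is reasonable, but uninfected cells cannot tell you whether the antibodies bind something in infected ones. A late-stage parasite adds thousands of proteins, dense membranes and haemozoin, so off-target binding or optical background could look just like unexported KAHRP. That would directly alter your three-compartment scores, and it would recur in all three cultures.

For each culture, therefore, prepare stage-matched smears of the untagged parental line, plus a tagged smear without primary antibody. Fix, permeabilise, block and stain them together as planned, washing in PBS between steps. Choose non-saturating settings on the tagged sample and keep them throughout. Select cells by DAPI and brightfield, image through the midplane, and score blind against the same compartment in parental cells.

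Count a pool only where it exceeds that parental signal. A continuous or punctate rim then means export to the red cell periphery, cytoplasmic puncta suggest trafficking intermediates, and parasite signal suggests newly made or retained fusion. Any pattern equally strong in the parental line is background.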